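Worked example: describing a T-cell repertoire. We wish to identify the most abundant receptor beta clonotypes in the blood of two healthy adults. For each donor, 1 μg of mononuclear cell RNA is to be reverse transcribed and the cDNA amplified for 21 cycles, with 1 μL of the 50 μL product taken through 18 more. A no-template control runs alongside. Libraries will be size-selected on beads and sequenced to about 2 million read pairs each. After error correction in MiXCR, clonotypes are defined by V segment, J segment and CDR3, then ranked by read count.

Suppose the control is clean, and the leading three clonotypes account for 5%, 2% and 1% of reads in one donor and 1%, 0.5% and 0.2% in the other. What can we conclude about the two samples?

Let's follow the molecules and see whether chance over 39 cycles could manufacture these leaders. One microgram of RNA represents roughly a million mononuclear cells, perhaps half of them T cells. Reverse transcription loses many transcripts, but even if we recover only 100,000 beta-chain cDNAs, a 0.2% clonotype starts with 200 copies. Its sampling error is about 7%, and uneven copying in the early cycles might raise that to roughly 10%. Our ranks are separated by twofold or more.

Next we transfer one fiftieth of the first PCR. That sounds severe, but 21 cycles have already turned each founder into many thousands of copies, so the transfer is no real bottleneck. The next 18 cycles add little random variation. Tube and tip losses are essentially indifferent to clonotype, and the beads select on length, which differs little among these products. At sequencing, 0.2% is about 4,000 read pairs if most are usable. MiXCR merges error variants, and the clean control argues against reagent contamination.

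What else do the reagents select for? If we use multiplex V primers, their efficiencies can skew the proportions and swap nearby ranks, while a universal primer largely avoids that. Starting from RNA also weights each cell by its receptor expression. These effects keep us from equating read fractions with exact cell fractions, but they are unlikely to lift an ordinary rare clone to several percent, and both donors go through the same chemistry.

We can conclude that both samples contain expanded clonotypes and that the first is more strongly dominated by its leaders: its top three make up 8% of reads, against 1.7% in the second. Random amplification noise is far too small to explain that. Both patterns are compatible with healthy adults, and neither tells us the clones' antigen specificity or the total diversity of the repertoire.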